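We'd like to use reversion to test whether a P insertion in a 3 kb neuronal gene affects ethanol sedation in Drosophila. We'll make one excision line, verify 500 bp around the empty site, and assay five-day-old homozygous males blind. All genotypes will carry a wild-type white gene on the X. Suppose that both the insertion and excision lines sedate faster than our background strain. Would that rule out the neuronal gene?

Losing the element's eye marker often confounds behavioural comparisons, but all your flies will have functional white. I'd look instead at the assumption that taking something out of a gene returns the gene to its original state. When removal involves cutting and repairing DNA, it can exchange one defect for another, and checking only the cut leaves that possibility open.

Your argument needs the excision line to have a working neuronal gene, of which you'll have read only a small part. If the insertion disables it in one line and a new lesion disables it in the other, both will sedate early. You would blame a shared background mutation and abandon the correct gene.

So that result wouldn't rule it out. An excision chromosome can be free of P sequence, and normal at the site, while carrying an indel of just a few bases 1–2 kb distant. Such changes probably come from repair. They are sparsely documented, so I can't give you odds.

Before treating the line as a revertant, sequence the whole transcription unit and promoter, with a minimum of 2 kb on both sides of the insertion point. Use overlapping amplicons from homozygotes, and align them with the same region from the parental insertion stock and background strain. Retain any new difference as a candidate, coding or not, and confirm it from an independent amplification. Normal transcript levels won't substitute for this. If the region is unchanged and the excision chromosome complements a spanning deficiency for sedation, you would then have good grounds for looking elsewhere.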